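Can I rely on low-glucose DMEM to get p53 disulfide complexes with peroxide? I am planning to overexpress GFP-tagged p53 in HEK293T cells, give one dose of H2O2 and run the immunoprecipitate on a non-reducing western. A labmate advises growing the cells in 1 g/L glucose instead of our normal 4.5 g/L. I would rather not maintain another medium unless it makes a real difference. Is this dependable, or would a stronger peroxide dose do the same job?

Yes, you can rely on it for tagged p53 overexpressed in HEK293T cells. After low-glucose culture, an H2O2 bolus gives about as much disulfide-linked complex as diamide. At 4.5 g/L it gives no clear complexes, and a stronger dose will not fix that. Neither will a longer incubation or moving the cells into PBS for the exposure.

The reason is less certain than the effect. Glucose may supply the NADPH that lets cells remove disulfides as they form, or low glucose may stress cells into oxidation that would not otherwise happen. The procedure is the same either way.

Start by culturing the transfected cells in 1 g/L DMEM before they see peroxide. There is no established adaptation time, so cover both an overnight switch and a switch lasting several days in your first run.

For each period, prepare three dishes in that medium. One stays untreated, one receives H2O2, and one receives diamide as the positive control. Collect them after roughly 15 minutes. Keep to that timing, because the diamide complexes are strongest then and have largely cleared by an hour.

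To harvest, incubate the cells for five minutes at 37 °C in PBS containing 100 mM N-ethylmaleimide, which blocks free thiols. Lyse with 100 mM iodoacetamide present and immunoprecipitate through the GFP tag. Run one portion of every sample without reductant and another with it.

You are looking for bands above the GFP-p53 monomer that are lost in the reduced portion. Compare the peroxide lane with its own low-glucose untreated lane, since any band that is equally strong in both was not induced by the peroxide you added.

Order the low-glucose medium, settle on whichever adaptation period gives the clearest induction, and give both that period and the glucose concentration when you report the result.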